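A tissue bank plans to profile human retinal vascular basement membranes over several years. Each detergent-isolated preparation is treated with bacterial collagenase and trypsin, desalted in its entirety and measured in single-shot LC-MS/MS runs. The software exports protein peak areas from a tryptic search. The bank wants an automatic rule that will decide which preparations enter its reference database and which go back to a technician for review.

An acceptance rule depends on a correct picture of a good sample. It might seem sensible to treat low collagen IV as proof that the collagenase worked, since a tryptic search misses the resulting helical fragments. Such a rule would reject sound preparations and could admit poorly dissolved ones.

When the whole digest is measured, collagen IV remains one of the largest signals. It contributes roughly an eighth to a fifth of matrix area, some three to five times as much as nidogen 1. The probable, but unproven, source is its NC1 domains, which withstand collagenase and then yield intense tryptic peptides. The rule should therefore require prominent collagen IV, and it can be built as follows.

1. Assemble replicate preparations in which centrifugation and microscopy show no residue after both enzymes. Inject 2 µg of each in triplicate.
2. Remove cellular proteins from the export, since their variable contribution would distort the denominator.
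3. Compute each share as 100 × protein area / total matrix protein area, retaining chain values and family sums.
4. Set a lower limit for collagen IV from these replicates. Do not require first place, because the laminins together may exceed it.
5. Require an α1:α2 ratio near 2:1 and broadly similar signals for laminin α5, β2 and γ1, again taking tolerances from the replicates. Do not fail a sample merely because collagen IV α5 is undetected.
6. Send samples with weak collagen IV for inspection of solubilization and NC1 peptide signals.

The expected range rests on little evidence and should be revised as the bank gathers its own data. It describes signal rather than absolute content, and it may not hold for other tissues, spectral counts or preparations from which the collagenase supernatant is removed.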